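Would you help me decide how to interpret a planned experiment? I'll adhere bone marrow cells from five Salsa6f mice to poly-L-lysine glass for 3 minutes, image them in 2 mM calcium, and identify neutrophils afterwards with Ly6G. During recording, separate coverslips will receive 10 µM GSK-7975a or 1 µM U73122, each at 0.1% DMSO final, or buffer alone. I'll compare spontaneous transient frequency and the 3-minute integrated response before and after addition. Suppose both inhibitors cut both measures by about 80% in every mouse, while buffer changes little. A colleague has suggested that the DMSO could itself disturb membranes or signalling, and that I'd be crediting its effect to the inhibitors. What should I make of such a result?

I'll follow the calcium. PLC generates IP3, which releases stored calcium, and store depletion opens CRAC channels to sustain the transients. U73122 targets the first step and GSK-7975a the last, so either could plausibly remove most of the activity.

Could DMSO interrupt that route? At 0.1%, about 14 mM, it is generally well tolerated over minutes, and substantial membrane effects usually need percent-level concentrations. Buffer alone doesn't formally exclude a solvent effect, but 80% suppression is very unlikely. Adding 0.1% DMSO to the control would settle it cheaply.

Next, the calcium becomes a green-to-red ratio and an event count. Bleaching, the addition itself or fading activity after adhesion could lose signal here, but the buffer coverslips share all of those and change little. Ly6G staining comes too late to affect the recording.

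My remaining reservation is that U73122 is a reactive maleimide with targets besides PLC, which limits how precisely I can assign its action without making it a solvent effect.

I would read the result as real inhibition by both drugs. The spontaneous transients in these adhered neutrophils depend largely on CRAC-mediated entry, consistent with PLC acting upstream, and DMSO is not a credible explanation for a drop that large.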